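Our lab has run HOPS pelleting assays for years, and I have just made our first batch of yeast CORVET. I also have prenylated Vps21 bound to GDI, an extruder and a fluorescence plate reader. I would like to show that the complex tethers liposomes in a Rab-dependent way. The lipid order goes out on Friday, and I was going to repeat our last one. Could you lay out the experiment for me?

Change the order to include much more PI3P. Yeast CORVET needs about 10 mol% for efficient tethering, five to ten times what HOPS recipes usually supply. HOPS tolerates many compositions once its Rab is present, but CORVET also depends on the lipids, so your usual liposomes could make a good preparation look dead.

1. Mix, in mol%, 37.6 dilinoleoyl PC, 18 dilinoleoyl PE, 18 soy PI, 10 long-chain PI3P, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. Only PC gives way to the extra PI3P. Do not economize with palmitoyl-oleoyl lipids or a bare dilinoleoyl PC/PE background, since high PI3P rescues neither.
2. Extrude to 100 nm.
3. Add Vps21–GDI at one Rab per 1,000 lipids, with 1 mM GTP and 20 mM EDTA. After 30 minutes at 30 °C, add 25 mM magnesium chloride.
4. Combine 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C. Prepare buffer-only and Rab-free tubes alongside.
5. Read the fluorescence, spin at 2,500 × g for 5 minutes, and read the supernatant.
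6. Calculate the tethered fraction as 1 − (supernatant reading / starting reading). Rab-dependent tethering should clearly exceed both controls.

If the signal is weak, review the PI3P content and the other lipids before repurifying. Your HOPS with Ypt7 can show that the assay works, but it cannot tell you whether the membranes suit CORVET.

Treat 10 mol% as a working level based on limited evidence. It is not a known optimum, and the requirement may move with vesicle size, Rab density or protein concentration. If the budget allows, check it with a PI3P series reaching at least 10 mol%, with PC set to 47.6 minus the PI3P percentage.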